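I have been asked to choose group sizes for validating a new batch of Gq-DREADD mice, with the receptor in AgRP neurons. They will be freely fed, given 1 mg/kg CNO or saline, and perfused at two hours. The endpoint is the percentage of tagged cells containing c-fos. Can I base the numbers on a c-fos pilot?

I would be powering on a consequence of signalling, and such readouts miss activity when their additional requirements go unmet. Yeast binding tests scored by growth can overlook a rapidly degraded partner, probably because too little remains to signal.

For that to hurt me, my receptor would have to work without inducing c-fos. A Gs-DREADD can do so in these neurons, phosphorylating CREB and driving days of feeding, so those experiments are powered on phosphorylated CREB.

Mine couples to Gq, which does induce c-fos here, without detectably raising phosphorylated CREB. I'll take the pilot's c-fos difference Δ and between-mouse deviation σ, and use about 16(σ/Δ)² + 1 mice per group for 80% power.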